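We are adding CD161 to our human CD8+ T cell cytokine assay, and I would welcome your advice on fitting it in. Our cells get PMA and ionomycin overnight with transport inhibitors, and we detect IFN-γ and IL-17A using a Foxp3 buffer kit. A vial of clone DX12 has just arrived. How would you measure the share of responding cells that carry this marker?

Use the DX12 after fixation, permeabilization and Fc blocking, in the same tube as your cytokine antibodies, for 30 minutes at 4°C in permeabilization buffer. Cells activated this strongly appear to pull CD161 inside, so a surface stain makes the positive share look too small. DX12 still binds after your kit's treatment and recovers at least some signal.

Divide CD161+ responders by all responders for each cytokine, calling it surface plus intracellular CD161. The evidence is slim, so test both staining orders against unstimulated cells in a few donors.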